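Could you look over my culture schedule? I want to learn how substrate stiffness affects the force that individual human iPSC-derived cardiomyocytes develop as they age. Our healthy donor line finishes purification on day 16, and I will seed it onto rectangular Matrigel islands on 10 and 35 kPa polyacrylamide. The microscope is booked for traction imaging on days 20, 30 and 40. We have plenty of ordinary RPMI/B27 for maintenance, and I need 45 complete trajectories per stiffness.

Change the maintenance medium to glucose-free lactate medium. Ordinary RPMI/B27 gives bigger, stronger cells at day 20, but they tend to weaken afterwards and die sooner, especially at 35 kPa. You could mistake that for a pure stiffness effect.

1. Purify from day 12 to 16 in glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate.
2. Stay in this medium, with no glucose recovery.
3. Replate on day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours only.
4. Feed every two days through day 40, and image saved positions on your booked days with 1 Hz pacing.

Even then, expect only about a third to remain on soft gels, so mark around 135 cells there. Stiff gels will need more, with a pilot setting the number. Report retention beside each cell's force relative to day 20.

Results differ between laboratories, so keep a few glucose-fed gels at both stiffnesses until day 40 to check the benefit in your line.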